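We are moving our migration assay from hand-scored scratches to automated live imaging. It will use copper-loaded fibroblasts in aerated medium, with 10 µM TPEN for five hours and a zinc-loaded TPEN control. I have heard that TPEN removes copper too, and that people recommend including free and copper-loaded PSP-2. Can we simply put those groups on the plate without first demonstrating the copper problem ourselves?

Yes, put them on the first plate. The camera changes nothing about the chelation. In such cells, expect your TPEN treatment to remove about a third of the copper, half the zinc and two thirds of the manganese.

Zinc rescue cannot sort out those losses. In aerated, zinc-free buffer, TPEN takes Cu(I) from bathocuproine disulfonate because oxygen converts the captured metal to a much more stable Cu(II) complex, and zinc preloading blocks the transfer over minutes. Your cells might instead hand over their surplus Cu(I) directly, but they lose copper by either route.

Use 10 µM PSP-2 for five hours, which roughly halves copper in these cells while sparing zinc, iron and manganese. Run it beside vehicle, TPEN and PSP-2 carrying equimolar Cu(I). Include a viability channel for every well, as the loaded compound is not guaranteed to be harmless.

If PSP-2 leaves migration unchanged, confirm that copper fell before believing the result. If it copies TPEN while the loaded form is inactive and nontoxic, follow up copper without ruling out a share for zinc.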